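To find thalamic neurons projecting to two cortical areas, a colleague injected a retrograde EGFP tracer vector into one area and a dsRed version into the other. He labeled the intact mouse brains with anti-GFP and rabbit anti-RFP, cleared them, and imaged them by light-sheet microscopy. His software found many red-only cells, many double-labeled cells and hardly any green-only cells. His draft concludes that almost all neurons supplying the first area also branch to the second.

The conclusion is premature, because an anti-RFP that also recognizes EGFP would produce the same nested pattern from entirely separate populations. Some rabbit antibodies behave this way. His plentiful red-only cells establish only that dsRed is not being detected as green.

What he most needs is a brain injected with the EGFP vector alone, then labeled with all antibodies, cleared and imaged identically. He should measure red in both faint and bright green neurons, and process a dsRed-only brain in parallel. If the EGFP-only neurons are red, omitting anti-RFP will help locate the cause. Disappearance implicates that primary, whereas persistence suggests the secondary, bleed-through or autofluorescence.

If it cross-reacts, he should validate a replacement or examine native dsRed in uncleared sections without anti-RFP, accepting some loss of dim cells. He can then recount using thresholds set from the controls. Simply calling every green cell EGFP-only would erase the branching neurons he seeks.

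Evidence for this artifact is sparse and does not cover cleared brains. If his controls are clean, the counts stand.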